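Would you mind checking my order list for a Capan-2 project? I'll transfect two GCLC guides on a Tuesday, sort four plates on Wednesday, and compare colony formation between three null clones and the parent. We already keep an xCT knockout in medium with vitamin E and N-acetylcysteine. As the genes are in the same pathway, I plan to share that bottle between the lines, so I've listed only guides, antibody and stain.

The shared bottle is what needs changing. Vitamin E protects xCT knockouts from ferroptosis, but GCLC-null Capan-2 cells die by another route, partly through caspases. Most are dead after three or four unsupplemented days, and neither of your additives rescues them.

Order reduced glutathione and β-mercaptoethanol. On Wednesday, dissolve the glutathione fresh in water and add it at 3 mM, with 100 µM β-mercaptoethanol, to DMEM containing 7.5% FBS. This largely prevents the death. Sort into it, allow for slow growth, and verify clones by blot and sequence.

Results differ between labs, and your xCT line makes a handy positive control for checking. Give each line no supplement, the new mixture, or 10 µM vitamin E, and read propidium iodide at 72–96 hours. If vitamin E saves the GCLC clones too, confirm peroxidation with BODIPY C11 and add ferroptosis protection. Expect it to save only the xCT cells, then run your comparison in the new mixture at 1,000–3,000 cells per 60 mm dish, staining with 5% Giemsa on days 10 and 17.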